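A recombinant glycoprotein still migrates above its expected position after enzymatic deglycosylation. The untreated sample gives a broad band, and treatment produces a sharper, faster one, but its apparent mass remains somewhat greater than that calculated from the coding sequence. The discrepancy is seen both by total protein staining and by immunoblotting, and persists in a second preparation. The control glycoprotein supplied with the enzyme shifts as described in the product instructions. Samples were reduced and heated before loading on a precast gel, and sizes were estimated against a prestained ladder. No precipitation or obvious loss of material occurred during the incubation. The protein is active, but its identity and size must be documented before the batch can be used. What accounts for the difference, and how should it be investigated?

The likeliest explanation is inaccurate gel sizing. Prestained markers are approximate, and composition affects migration, so discrepancies of 10% are common. Recalculate the mass of the mature construct, including tags and linkers, and rerun against unstained standards.

The decisive test is intact mass spectrometry of reduced, deglycosylated protein, with peptide mapping to document identity. Allow about 1 Da extra per site released by PNGase F, or 203 Da per site if you used Endo H, which leaves one GlcNAc attached. A match establishes anomalous migration.

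Excess mass would suggest O-glycans, residual N-glycans or a retained signal peptide or propeptide. Sialidase plus O-glycosidase tests for simple O-glycans, overnight denaturing PNGase F for incomplete digestion, and the peptide map for unprocessed termini. Insect or plant material may require PNGase A. The supplied control proves only that the enzyme is active.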